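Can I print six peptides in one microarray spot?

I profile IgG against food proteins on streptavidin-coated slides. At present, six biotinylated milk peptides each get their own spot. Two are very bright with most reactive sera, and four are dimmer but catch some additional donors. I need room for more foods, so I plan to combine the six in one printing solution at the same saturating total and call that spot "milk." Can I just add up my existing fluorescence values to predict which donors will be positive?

Best answer: No, the sum will probably be far too optimistic. Expect the combined spot to be dimmer than each donor's brightest original spot.

Your current layout surrounds each peptide with copies of itself, so an IgG can grip with both arms. In the proposed spot, the chance that a particular neighbor matches is about 1/6. The likely, though unproven, consequence is more one-armed binding and more antibody lost in the wash, even when there is plenty of antigen.

What matters most is how strong the peptides are. Bright ones have signal to spare, while a spot built from middling ones might cost you twenty percentage points of sensitivity or more. Print a trial slide this way.

1. Score the six for brightness and for how often they are recognized. Be skeptical of donors who only just clear the threshold.
2. Print your two bright peptides together, each at half the total. Also print candidates with a dimmer peptide added, each component at a third. Favor different milk proteins where you have a choice.
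3. Keep all six individual spots and a no-peptide spot on that slide, so the serum, secondary antibody and scan settings are shared. Include dim donors and those with just one reactive peptide, and subtract each donor's blank.
4. Use negative sera to give every combined spot its own threshold.
5. Work out retention, which is combined fluorescence divided by the donor's brightest individual fluorescence. Anyone whose brightest value is under threshold divided by typical retention may be missed. Estimate this separately for dim donors.
6. Accept a larger combination only if it finds more positives than it drops with specificity held equal.
7. Check the winner on new donors against both the six-spot result and the best lone peptide.

The evidence comes mainly from ELISA wells, and labs get conflicting results even with two or three peptides, so your slide needs this test. If nothing holds up, keep the individual spots, which should avoid the penalty altogether.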